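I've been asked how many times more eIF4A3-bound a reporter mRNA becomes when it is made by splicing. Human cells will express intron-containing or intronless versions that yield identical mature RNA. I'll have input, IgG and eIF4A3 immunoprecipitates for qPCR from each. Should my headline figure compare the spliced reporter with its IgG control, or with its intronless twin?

Introns often raise expression, but having inputs lets me correct for that. What gives me pause is a denominator that may carry real signal, since that makes effects look smaller. Both eIF4A3 and Casc3 can occupy intronless mRNAs. Labs disagree over particular transcripts, so anyone calling one unbound must check it against a control antibody and depletion.

But am I calling it unbound? My question is how much splicing adds. Whatever binds without splicing belongs in the denominator, and can't make that answer wrong. The IgG comparison would tell me whether the RNA is bound, without isolating splicing's contribution.

I'll use the twin, dividing spliced percent input by intronless percent input, and label the result as preference for spliced RNA.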